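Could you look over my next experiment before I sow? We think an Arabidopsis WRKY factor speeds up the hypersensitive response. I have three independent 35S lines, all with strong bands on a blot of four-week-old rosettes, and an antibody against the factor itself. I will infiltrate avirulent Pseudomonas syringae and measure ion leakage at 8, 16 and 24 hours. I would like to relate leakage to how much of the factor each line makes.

Most people would rank the lines from that rosette blot, but healthy leaves can overstate or understate levels during infection. Output from 35S may drop, stay level or climb within a day of infiltration. Nobody knows why laboratories see different outcomes, so establish yours directly.

1. Grow wild type alongside all three lines. Take an untreated baseline, then mock and infected leaves at 8, 16 and 24 hours. Keep the earliest harvest, because the onset of any change is unknown.
2. Split each leaf between leakage and expression assays.
3. Quantify transcript and protein, detecting native and transgenic products together. Use references you have shown to be stable during infection.
4. For each time, calculate retention as infected transgenic divided by mock transgenic.
5. Calculate overexpression as infected transgenic divided by infected wild type. This ratio matters most, since induction of the native WRKY could wipe out the transcript difference.

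Plot leakage against the protein measured at that same time. If a line has lost its excess, normal leakage cannot rule out your hypothesis.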